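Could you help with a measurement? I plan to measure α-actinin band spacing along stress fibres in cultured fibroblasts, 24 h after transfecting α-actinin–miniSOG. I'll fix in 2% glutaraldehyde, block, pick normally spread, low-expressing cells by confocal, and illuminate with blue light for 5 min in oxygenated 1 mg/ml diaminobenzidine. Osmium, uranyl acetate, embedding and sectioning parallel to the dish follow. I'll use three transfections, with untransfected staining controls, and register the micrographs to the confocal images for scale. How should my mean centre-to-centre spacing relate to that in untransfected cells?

If my spacing came out wrong despite clean controls, I would suspect the fusion itself, since untransfected cells reveal background staining but say nothing about what the construct does to a fibre. Could the tag stick to itself and pull α-actinin into clusters? To shift the mean, it would have to create, merge or move bands. But miniSOG is a small, monomeric domain, and α-actinin already dimerises through its own rod. In low-expressing cells the fusion mixes with endogenous protein, in a repeat set largely by actin and myosin organisation. I therefore think tag-driven rearrangement is unlikely, and choosing normally spread, dim cells also limits excess cross-linking.

Could processing mislead me instead? Dehydration and sectioning can change lengths by several percent or more, but registration to the confocal images corrects that. Diaminobenzidine polymer might broaden each band by roughly tens of nanometres, but this is small beside a repeat of roughly a micrometre, and symmetrical broadening leaves the centres in place.

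I would expect your mean centre-to-centre spacing to match that in comparable untransfected cells, within normal variation between cells and fibre types. The plan stands as written.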